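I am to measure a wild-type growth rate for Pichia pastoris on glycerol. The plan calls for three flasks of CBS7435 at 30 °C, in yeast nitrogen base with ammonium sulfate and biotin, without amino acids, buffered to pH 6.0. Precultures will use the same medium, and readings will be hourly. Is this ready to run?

One familiar stock is standing in for normal, and anything it has lost would silently shape my result. The liver cancer line HepG2, for example, barely expresses a normally widespread chromatin enzyme. In Pichia, the worry is X-33, whose defective His4 slows growth unless preculture and culture contain histidine. I could mistake that for a limit set by glycerol.

But that defect, along with over 70 other mutations, comes through the mutagenized GS115 lineage. CBS7435 is Y-11430, the ancestor from before that mutagenesis, so it cannot have inherited them. It is the proper wild-type reference. I will run the plan as written, without histidine, and report the exponential slope of ln(OD) with the strain and medium.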